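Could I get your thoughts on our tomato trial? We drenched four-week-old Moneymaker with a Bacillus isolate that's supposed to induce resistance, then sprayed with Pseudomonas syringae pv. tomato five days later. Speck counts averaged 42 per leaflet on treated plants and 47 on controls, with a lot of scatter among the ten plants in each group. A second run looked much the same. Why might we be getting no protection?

My best bet is that the isolate isn't establishing well enough on the roots. Drench with about 50 mL of washed cells at 10^8 CFU/mL at transplanting, repeat a week later, and challenge seven days after that. Check colonization by plating root washes, ideally using a rifampicin-resistant derivative. Much below 10^5 CFU per gram of root would concern me.

Next, your assay may be hiding a modest effect, since induced resistance is partial and your 11% difference is easily lost in scatter. Try a tenfold lower challenge, spray evenly, and keep all plants humid for 24 hours. Use 15 to 20 plants per group in randomized blocks, score the same leaf positions blind, and analyze plant means. Bacterial counts on day three will give you a second readout.

Finally, the isolate may simply not work on Moneymaker against speck, because these effects depend on the host and pathogen.

The quickest way to separate these is one run with root counts and a positive control, acibenzolar-S-methyl sprayed at about 25 mg/L four days before challenge. If that fails too, fix the assay. If it protects and root counts are low, work on delivery. If it protects and the roots are well colonized, try the cultivar in which the effect was reported, or switch isolates.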